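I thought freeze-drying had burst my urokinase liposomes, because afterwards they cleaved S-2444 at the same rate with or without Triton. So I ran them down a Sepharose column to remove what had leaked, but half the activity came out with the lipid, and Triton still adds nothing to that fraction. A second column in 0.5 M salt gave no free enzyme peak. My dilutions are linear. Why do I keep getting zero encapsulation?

Your zero probably comes from S-2444 getting into the liposomes. Freeze-dried bilayers can admit a small peptide while retaining a protein, so the enzyme inside is already fully measurable and Triton adds nothing. Not every preparation is this permeable, so you need to test yours. Your columns show that about half the activity stays with the lipid. The salt result argues against electrostatic sticking, although hydrophobic binding to the outside is still possible.

To tell these apart, use an inhibitor too big to enter, such as PAI-1 or an antibody that blocks S-2444 cleavage. Find a dose that inhibits free urokinase by at least 95%, with and without Triton, then add it to intact and lysed portions of your lipid fraction. Include empty liposomes with urokinase added outside, to check that surface enzyme is inhibited. Use freshly thawed PAI-1, as it loses activity when warm.

Activity that survives only in the intact sample, even with more inhibitor, counts as encapsulated. Multiply that protected fraction by the half that eluted with lipid to get your overall figure. If everything is inhibited, the enzyme is exposed, and I'd test an undried batch to see whether loading or drying is at fault.

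If you can't get an inhibitor, digest with proteinase K with and without Triton and look for a protected urokinase band on a western.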